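When unlike responses are merged into one number, those that stay steady weaken the apparent effect, and those that oppose it can erase it.

Consider the illusion in which brushing a real and a rubber hand makes both feel touched and both feel owned. Using a wrong-sided rubber hand reduces ownership while touch stays high. An average of the two ratings blunts the change.

Opposition appears when alternating current is applied to the cerebellum. Thalamic neurons often fire at two points half a cycle apart, and a score that averages their timings as directions comes out near zero. In both cases, the information is lost in the combining.

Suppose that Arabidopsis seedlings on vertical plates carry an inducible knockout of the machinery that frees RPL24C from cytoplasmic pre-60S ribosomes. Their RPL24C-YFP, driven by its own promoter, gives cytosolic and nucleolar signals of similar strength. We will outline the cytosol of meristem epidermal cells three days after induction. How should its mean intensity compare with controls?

Each outline merges two populations of molecules, which need not move together. Particle-bound RPL24C is the effect sought. Free RPL24C would blunt it if steady, as touch ratings do, or cancel it if declining, as the opposite firing peak does. Anyone requiring a rise could overlook the block.

Neither analogy predicts the actual outcome, which is a fall, unlike the rise in yeast and human cells. Reduced synthesis, degradation and tag effects all remain possible explanations.

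Since these images cannot be unmixed as ratings or spike times can, use a reporter that starts nearly absent from the cytosol. The first choice is nucleolar YFP-NOG1-1, whose release is inferred to follow RPL24C's. Score its background-subtracted cytosolic gain on day three under identical settings. Then verify RPL24C retention by mass spectrometry of cytosolic 60S fractions from callus induced for six days.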